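Trypsin digestion is meant to cut proteins into pieces that a mass spectrometer can identify. With proteins massed on silica beads, a night at room temperature reveals fewer than a quick, hot protocol does, possibly because much stays out of reach. The pieces obtained nevertheless look excellent.

Calcium dye is meant to reveal cell activity. Delivered beneath a kidney's capsule, it lights up proximal tubules but leaves collecting ducts dark, probably for lack of access. Each method can look successful while missing part of its target.

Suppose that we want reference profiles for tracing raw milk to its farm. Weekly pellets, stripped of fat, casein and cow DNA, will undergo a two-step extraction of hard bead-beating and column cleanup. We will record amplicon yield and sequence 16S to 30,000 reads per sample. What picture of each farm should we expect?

This readout also depends on getting past an obstacle, so it favours whatever is least shielded.

| Case | Suspected obstacle | Missed | False comfort |
|---|---|---|---|
| Digest | Aggregation | Some proteins | Well-cut pieces |
| Kidney | Intervening tissue | Ducts | Bright tubules |
| Milk | Cell walls | Some genera's DNA | Good yield |

The analogy cannot name the genera. In practice, Staphylococcus and Streptococcus can lose share and Shannon diversity can fall, probably because beating leaves some cells whole. Farms distinguished by those genera could look too alike.

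Soften the cells before beating, using lysozyme with 100 U mutanolysin at 37 °C and then proteinase K at 55 °C, each for half an hour. Outcomes are mixed across laboratories, so check replicate milk portions with and without this treatment. Stronger beating is no guarantee of truer profiles. Run gentle and hard settings on a whole-cell mock including both genera, Gram-negatives and Corynebacterium, and pick the one most faithful to its known composition.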